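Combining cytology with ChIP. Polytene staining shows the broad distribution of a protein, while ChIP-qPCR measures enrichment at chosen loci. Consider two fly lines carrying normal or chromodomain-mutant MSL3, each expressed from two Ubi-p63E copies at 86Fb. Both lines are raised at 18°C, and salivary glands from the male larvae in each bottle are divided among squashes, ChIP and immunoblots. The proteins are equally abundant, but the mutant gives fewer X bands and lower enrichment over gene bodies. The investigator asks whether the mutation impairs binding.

Compare mutant with control within each assay, then read the two comparisons together. For ChIP, calculate percent input at each locus, check a negative region for background, and estimate the mutant-to-control ratio with a confidence interval across independent bottles. For squashes, count bands on coded slides and summarize by larva.

Combining such assays takes more care when the spreads come from 18°C cultures and the chromatin from 25°C cultures. In contrast to GAL4/UAS, direct Ubi-p63E expression can leave more protein in cooler animals, so a single genotype may represent two doses. That behavior is documented only for MSL1 and MSL2 expressed together at 86Fb, and other proteins would need blots at both temperatures.

Here, every assay draws on the same 18°C bottles. Any effect of cool rearing is shared by the squashes and the chromatin, and additional cultures at 25°C are unnecessary. Copy number, insertion site and measured abundance also match between lines. If the differences hold across replicates, the investigator can conclude that the mutation reduces X binding under these conditions.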